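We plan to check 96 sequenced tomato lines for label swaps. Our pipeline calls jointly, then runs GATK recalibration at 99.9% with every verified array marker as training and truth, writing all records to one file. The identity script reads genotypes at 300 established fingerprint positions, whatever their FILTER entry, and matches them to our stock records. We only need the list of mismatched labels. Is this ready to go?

Your pipeline does let externally verified examples define acceptable quality in your own measurements, which can make a filter too lenient. Array markers that are poorly called in your reads drag the cutoff down, and probably let many false SNPs through. That may well happen in this run.

To affect your answer, however, it would have to change either the positions compared or their genotypes. Recalibration scores and labels sites without altering genotypes, and your script reads a fixed set of positions while ignoring those labels. A cleaned marker resource would give exactly the same matches.

Run it as it stands, with the existing marker list, and follow up any line whose fingerprint disagrees with its stock record.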